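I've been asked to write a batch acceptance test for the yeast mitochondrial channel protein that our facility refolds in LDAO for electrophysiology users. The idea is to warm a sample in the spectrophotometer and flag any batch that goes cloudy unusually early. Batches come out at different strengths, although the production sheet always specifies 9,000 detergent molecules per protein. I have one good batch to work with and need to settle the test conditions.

The production ratio won't be enough to define my test. A concentrated batch can have a higher midpoint at the same ratio, apparently because the accompanying detergent helps more than the protein hurts. A poor but concentrated batch might therefore pass. Having micelles in great excess doesn't rule this out. The evidence rests on a single barrel variant and detergent, so I'll establish the direction and size for our channel.

1. I'll log both concentrations and their molar ratio, taking 1% LDAO as 43 mM. Our specification corresponds to about 4.8 µM protein at 1%.

2. Most importantly, I'll prepare two series. One will cover 2 to 10 µM protein at 1% LDAO. The other will keep 9,000:1, with 2.4, 4.8, 7.2, 9.6 and 19 µM at 0.5, 1, 1.5, 2 and 4%. The first may slope downward and the second upward, so either alone could mislead me.

3. Before heating, I'll check circular dichroism spectra and look for oligomers, especially where the ratio or the detergent concentration is low.

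4. I'll follow absorbance at 340 nm against blanks with matching LDAO, at 0.5, 1, 2 and 5°C/min. Faster ramps should raise the midpoint, and the transition might disappear with fast heating and plenty of detergent.

5. I'll fit A(T) = A0 + ΔA/[1 + exp((Tm − T)/w)], where A0 is the baseline, ΔA the rise, Tm the apparent midpoint and w the width. A curve without a transition gets no Tm.

6. From plots of Tm against concentration and rate, I'll pick a low protein concentration with good folding, a finished transition and linear trends. My first candidate is 5 µM, 1% and 1°C/min. Every batch must be tested at all three chosen values, since even a linear trend shifts the answer.

7. I'll confirm with independent refoldings and a circular dichroism melt at 215 nm, whose midpoint may be several degrees higher and needs its own reference value. If aggregation is irreversible, I won't call either number equilibrium stability.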